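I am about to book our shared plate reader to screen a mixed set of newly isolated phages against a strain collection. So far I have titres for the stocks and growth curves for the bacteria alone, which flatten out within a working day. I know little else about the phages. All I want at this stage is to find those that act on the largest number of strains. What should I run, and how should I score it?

Book 24 hours per plate and score that whole period for every pairing. It is tempting to finish when the bacteria stop growing, as the conventional virulence index does, but some phages produce no visible lysis until later. A short run could make one of your broadest phages appear useless.

Start with 200 µL of exponentially growing cells at OD600 0.1, add roughly one phage per ten cells, and take readings 15 minutes apart. Include uninfected wells of each strain. A pairing is a hit if its area under the curve is less than 80% of the matching uninfected area. That threshold is provisional, so compare it with the spread of your controls. Rank phages by their number of hits, and list beside each hit how long the cumulative area took to fall below 80% of the control's.

Regrowth seldom hides strong early killing, because the area already lost still counts. If cultures are still losing density against controls when time runs out, try a longer pilot. Finally, confirm hits by dilution plating.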